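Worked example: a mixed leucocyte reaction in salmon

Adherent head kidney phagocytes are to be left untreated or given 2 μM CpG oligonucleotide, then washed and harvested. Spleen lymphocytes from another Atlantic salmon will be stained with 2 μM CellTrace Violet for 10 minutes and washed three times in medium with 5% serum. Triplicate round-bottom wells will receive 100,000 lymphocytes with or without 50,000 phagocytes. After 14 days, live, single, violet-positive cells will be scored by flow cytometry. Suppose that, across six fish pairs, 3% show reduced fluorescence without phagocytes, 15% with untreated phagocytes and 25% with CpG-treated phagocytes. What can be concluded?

Reduced violet fluorescence indicates division only if the dim cells are the lymphocytes originally labelled. Washing in serum should remove free dye, but over 14 days many lymphocytes will die, and phagocytes can engulf them along with their labelled proteins. A phagocyte containing partly digested material can be live, single and dimly violet-positive, so it passes every stated gate. Its autofluorescence adds to the overlap. Lymphocyte-only wells cannot reveal this, and CpG could increase it by changing phagocyte uptake, survival or recovery.

The numbers required are small. As a rough illustration, if 20,000 lymphocytes survive with 3% dim, about 2,800 dim phagocytes would raise the reading to 15%, and about 5,900 would raise it to 25%. Those are only 6% and 12% of the phagocytes added. Adherence will keep some out of the sample, but the artefact could plausibly account for the entire effect, and would recur across fish pairs.

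Even real division would not necessarily reflect allorecognition. Phagocytes can supply survival and growth factors, and CpG-induced cytokines could stimulate splenic B cells. Washing reduces direct CpG carryover but does not stop that secretion, so this alternative also remains credible.

The data show only that adding phagocytes increases the proportion of violet-dim events, more so after CpG treatment. They do not yet establish lymphocyte proliferation or enhanced allostimulation. Phagocytes should be given a separate stable label and excluded, with a lymphocyte scatter gate and lineage markers where available. Phagocytes cultured with killed, violet-labelled lymphocytes would show where dye uptake falls on the plot. EdU incorporation and absolute counts within the responder gate would then confirm division, and autologous co-cultures with and without CpG pretreatment would show how much of it is allogeneic.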